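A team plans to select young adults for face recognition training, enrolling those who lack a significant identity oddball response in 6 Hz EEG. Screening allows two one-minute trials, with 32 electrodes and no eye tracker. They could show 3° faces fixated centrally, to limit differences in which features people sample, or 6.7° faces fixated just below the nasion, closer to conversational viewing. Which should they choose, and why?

This design treats the absence of a signal as a property of the person. Any setting that weakens the signal in everybody will then create false cases. Making briefly glimpsed patterns very small can be such a setting, possibly because the particulars that distinguish them become difficult to extract in time.

Here the signal is the identity response, and the smaller faces would fill the programme with people whose discrimination is ordinary. Some would cross the threshold by chance at follow-up, making the training appear to work. Checking the base response would not expose the error, since it is almost always significant even at 3°.

Faces of 3° leave about half of young adults undetected with central fixation. They also fail to deliver the hoped-for consistency: given two minutes at each of five positions, only around one person in seven passes them all.

The team should choose 6.7°, the height at which individual detection reaches its plateau. Fixation just below the nasion is a fair single choice, although its advantage is tentative. Roughly 15% of people will still miss z > 1.64, so anyone who does should be retested at each eye, the nose and the mouth before being enrolled.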